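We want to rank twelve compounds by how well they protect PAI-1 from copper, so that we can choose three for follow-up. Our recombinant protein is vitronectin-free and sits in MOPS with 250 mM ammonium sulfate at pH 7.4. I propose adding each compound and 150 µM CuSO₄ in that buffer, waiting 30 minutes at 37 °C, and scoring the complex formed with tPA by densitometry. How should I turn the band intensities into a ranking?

The usual approach is to keep the protein in its stabilising buffer and rank the surviving activity, but here that leaves almost no damage to prevent. High ammonium sulfate suppresses copper inactivation of free PAI-1, so useful and useless compounds would look much alike. Run the screen at 100 mM, where roughly 150 µM total copper halves activity. At 250 mM, that takes over 1 mM.

1. Check your stock first, since sensitivity probably returns on dilution but may not return immediately. Test 0, 20, 150 and 1000 µM copper in storage buffer and after dilution to 100 mM salt, at equal pH and protein concentration. If only the diluted protein responds, try diluting just before every run. If neither responds, look for carried-over chelators.
2. Prepare zero and 5–1000 µM CuSO₄ in 50 mM MOPS, with the compounds' solvent included. Aim for a final 100 mM ammonium sulfate, counting the stock's contribution, and readjust to pH 7.4 with NaOH.
3. Incubate 4 µM PAI-1 for exactly 30 minutes at 37 °C, add equimolar tPA, and measure the complex.
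4. Subtract background and normalise to the incubated copper-free control, which loses about a quarter of its activity anyway. Pick a dose near the midpoint. Do not use the affinity of the tight N-terminal copper site for this, because that site does not drive inactivation.
5. Run each compound and the solvent control with and without that dose, in replicate, keeping salt, pH and timing identical.
6. Divide each copper-treated signal by its copper-free partner to get the surviving fraction, F. Calculate protection as (F with compound − F with solvent) / (1 − F with solvent).

Set aside compounds that spoil the assay without copper. Provided the solvent control shows a clear copper-dependent loss, advance the three with the highest reproducible protection.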